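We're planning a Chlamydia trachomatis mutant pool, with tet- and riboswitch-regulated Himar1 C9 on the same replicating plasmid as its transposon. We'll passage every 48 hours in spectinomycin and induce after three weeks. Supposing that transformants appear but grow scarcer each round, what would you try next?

Your design equates leaving out the trigger with halting the process, but a process often runs on quietly. In some trypanosome lines, proteins keep acquiring radioactive label after it is diluted away, possibly from internal stores, so transport seems slower than it is.

Here the unwanted continuation is probably transposition, costing you plasmids and viable cells every generation. That could pass for poor passaging technique, and you would lose the replacement cultures too.

I'd change the enzyme, aiming for the highest activity compatible with three weeks of growth. C9 suits quick expansions on temperature-sensitive plasmids, whereas E137K persists in Chlamydia and still makes insertions. Put it under your existing two controls, verify that it keeps pace with empty vector for the full three weeks, and then induce a larger culture.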